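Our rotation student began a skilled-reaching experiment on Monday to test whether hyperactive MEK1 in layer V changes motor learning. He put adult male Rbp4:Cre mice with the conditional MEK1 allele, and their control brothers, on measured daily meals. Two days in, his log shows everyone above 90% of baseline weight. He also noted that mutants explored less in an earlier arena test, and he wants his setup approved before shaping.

Restore free feeding today. The weight log offers false comfort, because this Cre line recombines in liver too, and MEK1 activation produces an oversized liver that could mask loss of body tissue. Such mice can become sick and die on meals this mildly limited, for reasons not yet established.

Check their condition now and daily. Any illness calls for a veterinarian and no further fasting, and any death calls for necropsy. Confirm liver recombination and compare liver-to-body weight ratios in a few spare mutants and brothers.

Restart with at least seven days of sucrose pellets in the cage, two days of habituation and two of shaping. For both genotypes, motivation should come from a 2-4 hour fast before the day's only 5-minute session. Begin at two hours, extending only for healthy mice that seldom reach. Keep animals with at least 20 shaping reaches, score the fraction of attempts that succeed, compare attempts and exclusions, and make sure controls learn.

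The arena finding should be recorded as reduced spontaneous activity that might originate in the liver. Blaming layer V would take a manipulation confined to the brain.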